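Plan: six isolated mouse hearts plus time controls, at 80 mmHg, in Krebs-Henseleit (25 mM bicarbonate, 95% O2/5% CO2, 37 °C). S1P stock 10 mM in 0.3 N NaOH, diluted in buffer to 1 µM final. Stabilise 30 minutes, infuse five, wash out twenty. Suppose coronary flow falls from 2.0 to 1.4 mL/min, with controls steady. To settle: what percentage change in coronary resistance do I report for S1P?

At constant pressure, resistance is pressure divided by flow. It rises from 80/2.0 = 40 to 80/1.4 = 57.1 mmHg·min/mL, so a 30% fall in flow corresponds to a 43% rise in resistance.

If attributing this to S1P were wrong despite steady time controls, the obvious unseen step would be the alkaline vehicle, since alkalosis can constrict coronary vessels. However, diluting 10 mM to 1 µM is a 10,000-fold dilution, leaving only 30 µM NaOH. Against 25 mM bicarbonate and about 1.2 mM dissolved CO2, that raises pH by roughly 0.01 even before gassing restores it. A flow change this large would need a shift of at least tenths of a unit, so the vehicle is not a credible explanation.

Time controls also cannot show how S1P acts. It can slow an unpaced heart, lowering oxygen demand and hence flow, alongside direct vasoconstriction. That could contribute, but it would still be an S1P-induced change in resistance. Pacing would be needed only to support a claim that the effect is purely vascular.

Report an increase in coronary resistance of about 43% with 1 µM S1P, from 40 to 57 mmHg·min/mL at 80 mmHg. The steady controls require no drift correction. For the final group value, calculate each heart's change from its own baseline and average the six.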